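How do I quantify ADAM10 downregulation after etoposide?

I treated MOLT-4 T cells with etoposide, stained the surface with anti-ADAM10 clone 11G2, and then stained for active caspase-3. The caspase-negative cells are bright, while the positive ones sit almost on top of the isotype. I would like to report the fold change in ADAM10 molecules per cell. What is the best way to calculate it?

The usual first move is to subtract the isotype and calibrate with beads, but neither counts protein that the antibody cannot reach. Apoptotic T cells can lose nearly all 11G2 staining even as ADAM10-dependent shedding climbs. Exposed phosphatidylserine probably tucks the epitope against the membrane, although that remains an inference.

Get an independent measurement by sorting intact cells into annexin V-positive and annexin V-negative fractions, checking caspase-3 in each. Treat equal numbers with membrane-impermeant biotin on ice, quench, lyse, pull down with streptavidin and run a denaturing blot for mature ADAM10. Include no-biotin and cytosolic-protein controls.

For flow, validate an antibody to a different extracellular epitope against that blot and knockout cells. Run it beside 11G2 on cold, unfixed cells, gate on those excluding viability dye, and calculate each clone's ratio:

R = (apoptotic signal − apoptotic background) / (live signal − live background).

A much lower R for 11G2 points to masking, while matching drops point to real loss. Until then, label your plot "11G2 epitope accessibility" and say that abundance is undetermined.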